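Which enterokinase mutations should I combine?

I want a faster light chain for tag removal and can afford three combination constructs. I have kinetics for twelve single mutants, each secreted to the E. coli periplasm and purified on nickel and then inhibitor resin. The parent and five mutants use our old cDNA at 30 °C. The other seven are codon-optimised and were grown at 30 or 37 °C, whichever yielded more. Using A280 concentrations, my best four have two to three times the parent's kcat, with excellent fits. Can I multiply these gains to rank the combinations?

Best answer: Hold off ordering, because those gains may not belong to the mutations. In a disulphide-rich enzyme that folds with difficulty, codon usage and expression temperature can shift the apparent kcat of an identical protein severalfold. Impaired molecules can still bind inhibitor resin, and A280 counts them all. Multiplying your ratios would compound that error. For now, label the constants as apparent, with mutation and expression conditions confounded.

Rebuild the ranking this way.

1. Put the parent and all twelve mutants in one coding background, differing only at the mutated codons. Include the apparent losers, which may have been underrated.
2. Purify the parent from 30 and 37 °C cultures, and pick the temperature giving higher specific activity, even if it yields less.
3. Make everything at that temperature, with the same host, induction and purification. Grow more culture for weak producers. This and the shared gene matter most.
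4. Prepare each protein independently several times, and accept only gains that stand clear of the spread. An excellent fit cannot vouch for a preparation.
5. Titrate active sites if you can. Use kcat = Vmax/[active sites], and report [active sites]/[total enzyme].
6. If rates drop at high substrate, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Rank mainly on kcat/Km if Km is near Ki or your top concentration.
7. Remake the leaders alongside the parent at the other temperature, and check that their advantage persists.

Then combine the survivors in that same gene and measure them, since even real gains need not multiply.

Don't try rescuing the old table with a correction factor, as the direction of the shift can vary between mutants. The evidence for the effect is narrow, and misfolding is only the inferred cause. Making your parent from both genes at both temperatures will show how much it matters in your hands.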